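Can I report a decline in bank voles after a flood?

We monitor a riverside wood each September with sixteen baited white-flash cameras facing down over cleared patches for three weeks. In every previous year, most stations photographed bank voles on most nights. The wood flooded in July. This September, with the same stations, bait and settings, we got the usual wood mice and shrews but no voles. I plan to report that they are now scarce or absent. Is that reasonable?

Yes. A blank misleads when the target rarely visits the setup even where it lives. Such cameras can record plenty of other mammals yet detect Julia Creek dunnarts about a tenth as often as box traps, though results elsewhere are mixed and each species needs checking.

Your earlier Septembers are that check. These very stations readily detected bank voles when the wood was occupied, so a similar population would almost certainly have appeared within three weeks. Report them as scarce or absent, citing those earlier vole records as your support.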